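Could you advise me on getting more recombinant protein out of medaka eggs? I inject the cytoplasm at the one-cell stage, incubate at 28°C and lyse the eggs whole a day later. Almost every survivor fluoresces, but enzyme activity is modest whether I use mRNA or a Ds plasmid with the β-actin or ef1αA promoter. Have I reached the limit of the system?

You probably have room to improve. Take your ef1αA plasmid at 10 ng/µL, add Ac mRNA at 100 ng/µL, and deliver 2–4 nL into the yolk. Expect roughly 3.5 times the activity, since your lysate also collects protein produced outside the embryo. Your constructs only look interchangeable because you use the cytoplasm; the other two get no substantial boost from yolk. Inject a quarter more eggs to offset extra deaths, and keep the yolk when homogenizing. This has not been tested widely, so compare lysate activity from both sites for your protein.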